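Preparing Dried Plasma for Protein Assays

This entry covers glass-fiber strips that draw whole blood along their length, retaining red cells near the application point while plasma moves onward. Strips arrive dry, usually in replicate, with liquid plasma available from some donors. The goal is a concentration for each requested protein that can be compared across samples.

People commonly sample as near the red cells as possible, but that band can yield nearly double the protein per area of the remaining plasma zone.

1. Profile each new device in 5 mm sections, using triplicates from at least two donors. The distances below have limited support, so confirm where raw recovery flattens.
2. Discard the first 5 mm past the red-cell edge, however clean it appears. This removes the largest error, which hemolysis checks miss.
3. Extract the entire piece from 5 to 20 mm, staying within the plasma. Recovery drops by about a quarter along it, so placement must be identical every time.
4. Multiply area by a factor calibrated against liquid plasma to obtain volume, because devices hold different amounts.
5. When proteins move together across replicates, multiply responses by (mean total protein / the strip's total protein) to cancel the shared offset. Archive raw data, since this also hides real differences in donors' total protein.
6. Require coefficients of variation below 20% and examine each target's strip-to-liquid ratio, because good overall correlation can conceal bias.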